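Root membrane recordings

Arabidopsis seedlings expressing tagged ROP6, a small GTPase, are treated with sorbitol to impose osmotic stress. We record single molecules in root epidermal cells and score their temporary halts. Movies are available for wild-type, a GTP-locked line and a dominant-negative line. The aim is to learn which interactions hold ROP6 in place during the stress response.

1. List partners on both sides of ROP6. Assigning every halt to effectors overlooks slow activators, which can hold an inactive mutant still for more of its time than a GTP-locked one. This probably happens to human KRAS S17N, whose activator SOS1 is trapped about twice as much as BRAF after EGF.
2. Track candidate exchange factors and effectors under identical sorbitol treatment. The KRAS pattern is not seen consistently between laboratories, so check that activators really are slow in roots.
3. Take untreated wild-type as the baseline, since the dominant-negative line may halt most.
4. Divide halted time by tracked time for every protein. Estimate each variant's value by multiplying the share of time in each free or bound state by that state's halted fraction, then summing. This shows whether activator binding could plausibly explain the ranking.
5. Compare two-color, area-normalized pair distances against an inert membrane protein, because crowding produces chance encounters.
6. Assay GTP loading and deplete the suspected partner, because colocalization alone establishes neither activity nor cause.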